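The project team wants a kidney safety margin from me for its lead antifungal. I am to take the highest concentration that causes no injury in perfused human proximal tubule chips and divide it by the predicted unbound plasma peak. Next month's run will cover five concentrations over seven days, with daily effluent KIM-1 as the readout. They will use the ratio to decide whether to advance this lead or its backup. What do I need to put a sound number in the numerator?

Most people would take the highest concentration with flat KIM-1, check that the positive control rose, and divide. I could overstate the margin that way. Compounds such as ochratoxin A can kill cells in these chips without clearly raising the marker, and a response to polymyxin B does not show that KIM-1 will report injury from our antifungal. My numerator needs direct evidence that the cells are still present and alive.

First, I will run all five concentrations beside vehicle and 1 μM polymyxin B, with replicate chips in each group and daily effluent collection.

Second, I will stain those same chips on day seven. The mixture is 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium. It goes through the lumen at 5 μL/min for 20 minutes, followed by 10 minutes of incubation at 37 °C.

Third, I will count three or more random regions per tubule and calculate one percent viability per chip as 100 × (nuclei − dead cells) / nuclei. I also need total nuclei against vehicle, since a tubule that has shed its dead cells could look highly viable. Wherever cells die or disappear with flat KIM-1, I will believe the counts and spike KIM-1 into that effluent to test assay recovery.

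Fourth, I will request LC–MS/MS of parent drug and metabolites in inlet medium and effluent, and run a cell-free chip to estimate what the device removes. A concentration that never reached the cells would also inflate my ratio.

I will describe the result as a chip-based margin, since it does not establish what happens in patients. The numerator will be the highest concentration with confirmed exposure at which KIM-1, dead cells and total nuclei all show no injury, with every lower concentration also clear.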